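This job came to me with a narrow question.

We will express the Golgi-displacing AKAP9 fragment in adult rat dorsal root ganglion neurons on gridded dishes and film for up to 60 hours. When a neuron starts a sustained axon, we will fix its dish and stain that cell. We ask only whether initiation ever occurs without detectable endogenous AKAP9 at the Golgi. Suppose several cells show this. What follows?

Long expression raises the possibility that damage will impersonate a finding. A toxic vector-encoded protein can appear to cross between neurons, for instance, possibly because degenerating terminals leak vector.

To mislead me, injury must be able to produce my observation. It does when people count initiation failures: this fragment erodes viability after its useful 24–36-hour window, so those films need marked CRISPR knockout.

Some of my neurons will probably die too, but death cannot build a sustained axon. Nor can weakly expressing survivors fool me, since each cell's own staining decides whether it qualifies. I'll proceed with the fragment. Such cells would show that initiation can occur without detectable Golgi AKAP9, and I'll report that, making no claim about frequency.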